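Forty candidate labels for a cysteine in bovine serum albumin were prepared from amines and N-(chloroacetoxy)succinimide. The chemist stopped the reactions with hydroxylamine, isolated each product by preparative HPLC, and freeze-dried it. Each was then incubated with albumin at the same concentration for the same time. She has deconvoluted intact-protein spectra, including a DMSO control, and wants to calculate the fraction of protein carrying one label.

Each peak's intensity is approximately I = kc, where c is that species' concentration and k its response. Hydroxylamine carried over in crude mixtures can collapse some proteins' signals, making ratios meaningless and requiring a tolerance test beforehand. Here, HPLC removed both quencher and leftover ester before albumin was added, so the ordinary calculation applies.

Assuming similar responses for modified and unmodified protein, k cancels. The singly labelled fraction is therefore I₁ ÷ (I₀ + I₁ + I₂ + …), with subscripts counting attached labels. She should assign peaks against the DMSO control, calculate this ratio, and flag multiple additions.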